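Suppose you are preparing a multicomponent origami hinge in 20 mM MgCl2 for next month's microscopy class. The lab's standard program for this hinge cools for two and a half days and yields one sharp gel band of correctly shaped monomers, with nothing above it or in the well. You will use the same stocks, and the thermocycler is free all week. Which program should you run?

Recall that multi-day ramps can load such origami with multimers and aggregates. Where they do, we anneal for 1–4 hours across just the temperatures at which folding happens, then chill quickly, getting much the same monomer band in a cleaner sample.

But look at what this hinge gives you: correct monomers, an empty well and no slower bands. There is no aggregation to remove, and you have days to spare. Searching for a narrower program would buy you nothing you need. Run the standard ramp, with your usual gel check.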